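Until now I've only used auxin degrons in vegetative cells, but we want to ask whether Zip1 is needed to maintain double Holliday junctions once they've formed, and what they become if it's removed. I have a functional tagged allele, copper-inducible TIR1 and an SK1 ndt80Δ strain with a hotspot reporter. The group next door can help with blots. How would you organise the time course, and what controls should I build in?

Let junctions accumulate first, shut off new breaks, then split one culture and remove Zip1 from half while both remain arrested. For the shutoff, use REC104-FRB in an anchor-away background (RPL13A-FKBP12, fpr1Δ, tor1-1), which lets you stop breaks before adding auxin. It's worth starting those crosses now.

Sporulate at 30°C, add 1 µg/mL rapamycin at about seven hours and 50 µM copper sulphate at 7.5, and split at eight. Give one half 2 mM IAA and the other solvent. Sample at 0, 30, 60, 120 and 240 minutes for DNA, westerns and spreads. Pilot the depletion first, aiming to lose Zip1 from chromosomes within an hour. If it lingers, induce TIR1 earlier and top up the auxin.

Psoralen-crosslink the DNA samples to preserve junctions, and agree the preparation with your neighbours beforehand. Quantify joint molecules, crossovers, noncrossovers and breaks as fractions of lane signal in three independent cultures. Run 2D gels at key times to identify double Holliday junctions specifically.

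I'd build in these controls:

- The solvent half should show junctions and products holding steady. If noncrossovers keep rising, check the shutoff and split later.
- A strain lacking TIR1, given rapamycin, copper and auxin, reveals effects of the chemicals.
- Untagged Zip1, compared at the split, checks that your strain has accumulated normal junction levels, since the copper promoter leaks.
- DAPI counts confirm that the arrest holds.

My expectation is that junctions will fall and noncrossovers rise with little gain in crossovers, because Sgs1-Top3-Rmi1 can dissolve them while crossover resolution awaits Cdc5. Depleting Sgs1 or Top3, alone and together with Zip1, would test that. If junctions persist despite good depletion, induce Cdc5 afterwards to ask whether they can still become crossovers.

The main trap is that Spo11 breaks continue during the arrest, and losing synapsis allows more. Without the shutoff, fresh intermediates can mask the loss of old ones and contribute noncrossovers of their own. Subtracting the solvent half won't correct that, because removing Zip1 changes the background too. Watch the break bands, measure gains from the split and give the early samples most weight.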